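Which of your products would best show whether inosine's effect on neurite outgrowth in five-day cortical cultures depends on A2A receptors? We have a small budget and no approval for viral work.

The best first purchase is SCH 58261, a selective A2A antagonist that needs no transfection or viral work. Add the agonist CGS 21680 if your budget allows, to check that the receptor is functional and the blockade works.

1. Compare vehicle, inosine, SCH 58261 alone and both together. Use your established inosine dose, or start at 50 to 100 µM.
2. Add the antagonist at 50 to 100 nM, 30 minutes before inosine, and replenish both at medium changes. Match DMSO across wells at 0.1% or less.
3. Test CGS 21680 at 30 to 100 nM with and without antagonist. If outgrowth doesn't respond, check phospho-CREB after about 15 minutes, since cortical A2A expression is low.
4. Measure neurite length per neuron blind, using βIII-tubulin staining in at least three independent cultures, and check survival.

If the antagonist removes inosine's effect with little change in baseline growth, that supports A2A dependence. ZM 241385 at about 50 nM is a good substitute or confirmation, though it also blocks A2B at higher concentrations. Nonviral siRNA adds genetic evidence, but costs more and is harder to deliver to neurons.

If blockade works but inosine still promotes growth, try the uptake inhibitor dipyridamole, since inosine can also act intracellularly. Over five days, purine nucleoside phosphorylase can also convert inosine to hypoxanthine, which may or may not contribute. Equimolar hypoxanthine is a cheap check. If it promotes growth, test whether the phosphorylase inhibitor forodesine removes inosine's effect while sparing hypoxanthine's. Avoid adding adenosine deaminase to clear background adenosine, because it generates inosine.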